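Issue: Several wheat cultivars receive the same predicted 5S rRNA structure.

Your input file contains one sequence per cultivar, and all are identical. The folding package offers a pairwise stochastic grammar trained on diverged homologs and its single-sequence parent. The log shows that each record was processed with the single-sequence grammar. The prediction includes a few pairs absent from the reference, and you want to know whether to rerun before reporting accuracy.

Identical sequences are conserved in loops as well as stems. When two are folded together, a grammar that links conservation with pairing can add false pairs without finding more true ones. Your log shows that every record was folded alone, so the model never saw conservation between copies. Matching outputs are expected, and the incorrect pairs are ordinary prediction errors. No rerun is needed. Score the shared sequence once, and report its sensitivity (correct/reference pairs) and positive predictive value (correct/predicted pairs) as single-sequence performance.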